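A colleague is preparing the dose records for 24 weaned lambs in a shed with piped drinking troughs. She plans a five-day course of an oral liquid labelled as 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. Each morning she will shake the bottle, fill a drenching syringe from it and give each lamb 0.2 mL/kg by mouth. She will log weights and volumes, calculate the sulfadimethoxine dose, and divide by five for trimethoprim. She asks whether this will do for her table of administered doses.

Her calculation is sound.

Dividing by the labelled ratio becomes unsafe when this combination is made into a concentrated stock and pumped into drinking water. Most of the trimethoprim can then fail to reach the animals even though sulfadimethoxine is about right, and both have to be assayed at the trough. That loss is probably due to precipitation, with binding to pipes or biofilm still a possibility.

Her lambs will get well-mixed product straight from the bottle. It is never diluted in a tank and never enters the water line, so neither proposed route of loss applies. The label describes what goes into the mouth.

She can work as follows.

1. Weigh each lamb and confirm that the syringe delivers its set volume. These two measurements largely determine the accuracy of the table.
2. Mix the bottle as directed before drawing from it.
3. Record the volume actually given, noting any that is spilled or spat out.
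4. Calculate sulfadimethoxine in mg/kg as millilitres given multiplied by 200 and divided by body weight.
5. Divide that result by five for trimethoprim. A 30 kg lamb given 6 mL would receive 40 mg/kg of sulfadimethoxine and 8 mg/kg of trimethoprim.
6. State beneath the table that the values were calculated from volume and labelled strength.

The heading should remain "administered dose", because a 5:1 ratio in the syringe does not mean 5:1 in plasma. In weaned lambs, very little trimethoprim reaches the blood even after direct oral dosing. That would matter for a claim about exposure or efficacy, but it does not alter how much she gave.

I would approve the plan as written, with no additional assays.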